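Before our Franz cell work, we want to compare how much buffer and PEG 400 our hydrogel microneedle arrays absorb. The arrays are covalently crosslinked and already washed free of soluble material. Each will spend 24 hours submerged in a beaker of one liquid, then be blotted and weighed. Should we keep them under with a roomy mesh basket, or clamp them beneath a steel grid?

You might fear that dissolving polymer will spoil the weights, but a washed, crosslinked network has little to lose.

A loosely held object under liquid does raise another question, since immersion can break a contact on which the result depends. In a permeation run, needles can leave the skin beneath just such a basket, lose their water supply and deliver nothing.

Your beakers contain no skin, however, so there is no attachment to break. A submerged array meets the same liquid wherever it drifts.

Use the basket, which also leaves the gel free to expand. Weigh each array dry, soak it, blot it consistently, and report the gain as a percentage of dry mass.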